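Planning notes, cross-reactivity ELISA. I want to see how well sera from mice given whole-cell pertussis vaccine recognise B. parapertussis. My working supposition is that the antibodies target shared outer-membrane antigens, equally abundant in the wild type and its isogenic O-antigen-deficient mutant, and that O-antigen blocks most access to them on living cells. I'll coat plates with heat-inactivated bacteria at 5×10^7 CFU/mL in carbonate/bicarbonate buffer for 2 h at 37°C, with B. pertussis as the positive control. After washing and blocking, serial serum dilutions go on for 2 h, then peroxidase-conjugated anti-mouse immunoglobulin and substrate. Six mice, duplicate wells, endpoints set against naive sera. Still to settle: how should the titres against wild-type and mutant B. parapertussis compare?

The supposition concerns a living bacterium, whose intact outer membrane holds O-antigen chains in a dense layer above the shared antigens. The comparison therefore depends on whether that arrangement survives until the serum arrives.

The cell is first heated enough to kill it. Its outer membrane becomes disordered, sheds lipopolysaccharide and vesicles, and leaks periplasmic and other proteins. The O-antigen is chemically heat-stable, but shielding depends on its position. The suspension then spends two hours in alkaline buffer, typically near pH 9.6, where the dead cell can repair nothing. Released proteins and membrane fragments adsorb readily to the plastic alongside the damaged cells. By the time antibody is added, the wild-type well offers shared antigens that no longer lie beneath any O-antigen.

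Some cells will keep part of their shield, but a large titre difference requires most of the antigen in the well to stay covered. As a rough illustration, if the wild-type coat exposes half as much antigen as the mutant coat, the endpoint shifts by only about one twofold dilution, even if living cells differ tenfold or more. Exposure on that scale is plausible after this treatment. Whole-cell vaccine sera may also recognise conserved internal proteins, which would narrow the gap further. Neither the B. pertussis control nor the naive sera would reveal the loss of shielding.

The likeliest result is therefore similar, substantial titres against wild-type and mutant B. parapertussis, with at most a modest advantage for the mutant, even if the supposition is entirely correct. This would show cross-reactive antibody but would not show that it reaches living wild-type cells. To test shielding, live bacteria should be incubated with serum in suspension in a neutral, isotonic buffer, washed, and assayed by flow cytometry or a suspension ELISA, with heated aliquots alongside. The mutant should bind much more antibody than the wild type when alive, and heating should shrink that gap.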